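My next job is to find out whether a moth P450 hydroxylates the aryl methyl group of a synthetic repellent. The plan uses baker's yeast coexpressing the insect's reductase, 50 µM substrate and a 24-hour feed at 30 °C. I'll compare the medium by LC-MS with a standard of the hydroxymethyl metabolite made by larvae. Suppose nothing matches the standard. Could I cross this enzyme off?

The standard represents what accumulates in one organism, and I'd be looking for it after a long stay in another. Nothing obliges the chemistry to stop at the same place. If a product can react onward, and one of the later steps has no way back, it can disappear as fast as it forms.

The hydroxymethyl compound is a primary alcohol, so it has such a route, through the aldehyde to the acid. I can't rely on yeast reductases to hold it, because they only rescue material that is still aldehyde. I could end up rejecting the very enzyme that the larvae use.

Yeast expressing plant CYP81s can turn pinoxaden into the acid within a day, leaving no alcohol detectable. Other substrates do leave hydroxylated products, so for this enzyme I have only grounds to check.

I'll search at +15.995, +13.979 and +29.974 Da from the parent, and add samples at 1, 3 and 6 hours. Any acid must exceed the empty-vector level and fragment appropriately. Since I have the alcohol standard, I'll also feed it to empty-vector yeast. Acid appearing there would show that the host can finish the job. P450-dependent acid from the repellent would support the initial hydroxylation, without proving that the P450 does every step. If all three products are absent, I'll still run microsomes before crossing anything off.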